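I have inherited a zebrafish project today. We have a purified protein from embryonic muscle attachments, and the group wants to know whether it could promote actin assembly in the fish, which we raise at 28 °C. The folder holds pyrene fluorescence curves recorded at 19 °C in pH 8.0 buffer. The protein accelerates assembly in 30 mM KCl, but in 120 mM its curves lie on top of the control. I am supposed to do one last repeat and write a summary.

Another identical repeat would not answer the question, because only the salt resembles the embryo. Salt screens charge interactions, while cold and high pH make actin slower to assemble. Together they could hide a real activity. Activated mammalian talin and vinculin can fail in cool, alkaline, salty buffer and still nucleate well when it is warm and neutral. I cannot assume a fish protein recovers likewise, so I will test it.

I need the animal's own conditions, all at once. That means 28 °C, a provisional cytoplasmic pH of 7.2 and 100 mM KCl to start. I will check the pH for this tissue, adjust MOPS at 28 °C and measure the temperature in the cuvette.

After finding an actin concentration with a measurable lag, I will titrate the protein and divide each maximum slope by that of matching actin alone. The old 30 mM condition will show whether the same aliquot is active. If stimulation returns, I will raise KCl through 120 toward 150 mM, count filaments by TIRF microscopy and add profilin before suggesting any role in embryos.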